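Why might two samples with the same label disagree? On a strip that separates blood, the plasma nearest the red cells gives up the most protein. We don't know why, but cut closer for one patient and you manufacture a difference.

In mosaic fly wings, slow-growing cells hold more territory in females, also unexplained. Let females dominate your treated group, and a useless treatment appears to protect those cells. Both errors come from drawing unequally on unlike parts.

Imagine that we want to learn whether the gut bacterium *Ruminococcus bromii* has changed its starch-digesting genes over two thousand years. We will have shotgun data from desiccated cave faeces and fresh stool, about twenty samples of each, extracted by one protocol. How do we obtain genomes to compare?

Our label could cover unlike parts too. A reference collects reads from unlisted relatives, much as a vial supplies both sexes. Should a relative predominate in the cave, we'd mistake its enzymes for the ancestral set. Whether that happens here needs checking.

The precedent is dental calculus, where *Candidatus* Tannerella abscondita maps to *T. forsythia*, lacks prtH and forsylisin, and makes ancient samples seem to precede a gain of virulence. No ruler can standardise this cut, so sort by genome. Assemble samples individually, cluster them with related genomes at 95% average nucleotide identity, and see whether old and new share a cluster and a clade. Select references and compare starch genes only within such clusters.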